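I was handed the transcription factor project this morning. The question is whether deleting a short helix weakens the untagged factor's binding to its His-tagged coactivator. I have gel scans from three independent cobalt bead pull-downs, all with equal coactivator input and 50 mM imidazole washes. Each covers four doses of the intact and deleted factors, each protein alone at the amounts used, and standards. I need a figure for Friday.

My first instinct is to divide factor by coactivator in every lane. But that assumes coactivator washes off equally whether or not anything binds it. At this much imidazole, a complex might stay on the beads better than free coactivator. The intact factor would then enlarge its own denominator, and I would understate the deletion's effect.

I don't know that this pair behaves that way, so I'll first convert the bands to pmol from their own standards and compare coactivator recovery with the coactivator-only lanes. A reproducible trend with dose or construct rules out the division. Mere scatter around the control would allow it.

Meanwhile, equal input gives me a fair comparison. At each dose I'll subtract the factor recovered without coactivator, then calculate net deletion mutant / net intact factor. That goes in the top panel, with recovered coactivator underneath. I'll also work out the divided version to see how far it moves the answer.

These numbers won't be affinities. To confirm a defect, I'll capture the factor on its DNA site.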